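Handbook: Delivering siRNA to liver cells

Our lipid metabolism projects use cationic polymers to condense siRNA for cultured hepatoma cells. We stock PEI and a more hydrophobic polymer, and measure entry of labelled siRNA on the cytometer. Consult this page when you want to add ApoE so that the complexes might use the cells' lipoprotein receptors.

Precoating with polysorbate 80 is customary for solid particles, but it can stop polyplexes from entering cells.

1. Keep surfactant out, since uptake can vanish despite normal size, normal charge and increased ApoE binding.
2. Give formed complexes 12.5 µg/mL ApoE for one hour at room temperature to allow adsorption.
3. Favor the hydrophobic polymer, because PEI retains little protein and gains little.
4. Measure uptake against uncoated complexes, quenching external dye with trypan blue. This guidance comes from glioma cells and needs confirming in liver cells.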